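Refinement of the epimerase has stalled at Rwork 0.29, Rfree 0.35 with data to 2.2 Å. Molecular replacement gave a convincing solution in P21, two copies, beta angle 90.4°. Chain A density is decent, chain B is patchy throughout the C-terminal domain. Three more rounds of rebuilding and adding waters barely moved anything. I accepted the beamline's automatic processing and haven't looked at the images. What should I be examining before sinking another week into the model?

My first suspect is pseudo-merohedral twinning, which a beta of 90.4° allows and which would explain the stalled R factors. Run Xtriage or Pointless on the unmerged data, and look at the images, before any more rebuilding.

1. Check for twinning. In the L-test, a mean |L| near 0.50 is normal, while about 0.44 or below is suspicious. If it is low, refine with the twin law h,-k,-l, keeping twin-related reflections in the same free set. Twin refinement can lower R even for untwinned data, so look for better density too.

2. Check the space group. Reprocess in P1 and see whether all three twofolds are supported. If so, try molecular replacement with one copy in all the primitive orthorhombic groups, or run Zanuda. Twinning can mimic that symmetry, so accept it only if refinement improves.

3. Inspect images across the whole sweep for split spots, streaks, ice rings and fading. Reprocess in DIALS or XDS, dropping damaged frames and integrating a second lattice separately. If diffraction is strongly anisotropic, try STARANISO.

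4. Look for translational NCS, shown by an off-origin Patterson peak above about 20% of the origin. It raises R factors and can mask twinning. If present, rerun Phaser with its tNCS correction and recheck the screw axis.

5. If the data are clean, chain B's C-terminal domain is probably misplaced or mobile. Delete it, refine, and search for it separately using the domain from chain A. Then refine with NCS restraints and one TLS group per domain. If no density returns, leave it out, although disorder in one domain may not explain an Rfree of 0.35.

Strip the recent waters before these comparisons, since they may be fitting noise. If the images show badly overlapping or streaked lattices, collect from another crystal, ideally a small one or one end of a larger one, where a single lattice is more likely.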